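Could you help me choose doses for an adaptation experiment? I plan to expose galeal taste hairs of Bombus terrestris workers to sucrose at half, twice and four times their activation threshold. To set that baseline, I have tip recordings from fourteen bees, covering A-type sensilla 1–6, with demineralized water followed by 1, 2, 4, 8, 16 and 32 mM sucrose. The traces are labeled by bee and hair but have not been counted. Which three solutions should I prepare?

All three doses inherit any error in the baseline, so derive it from sensilla 1–3, numbered from the tip, and run the adaptation experiment on those positions too.

Sensilla 4–6 respond more strongly to water, with spikes you cannot distinguish from the main sugar neuron's. Nonstimulating sugars silence that activity above roughly 10 mM, and sucrose probably does likewise. Subtracting water or adding a position term would then understate the sugar response, and your supposedly subthreshold dose could be stimulating. Ignoring water risks making the doses too weak.

1. Tabulate the blanks by position to confirm that 1–3 are quietest, since the pattern has little replication. Apply a lactose series to a few fresh bees to see how their remaining background falls. Commit to the positions before opening the sucrose files.
2. Take those three hairs from all fourteen bees, checking that contacts were at least three minutes apart.
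3. Count from 0.1 to 1.1 seconds after each contact artifact.
4. Identify the main neuron by timing, as shape is unreliable. Retain single spikes and bursts with 5–10 ms spacing, but remove the extra spike in any doublet under 2.5 ms.
5. With one row per contact, fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`. Make concentration a factor and use residual checks to select the error distribution.
6. Define T as the lowest concentration significantly above water after multiplicity correction, and report the step beneath it as well.
7. Prepare T/2, 2T and 4T.

With your doubling series, T/2 is simply the next step down, where a weak response could have been missed. Test finer steps if that dose must be below threshold. These doses apply to the recorded hairs and may not match what a bee detects behaviorally.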